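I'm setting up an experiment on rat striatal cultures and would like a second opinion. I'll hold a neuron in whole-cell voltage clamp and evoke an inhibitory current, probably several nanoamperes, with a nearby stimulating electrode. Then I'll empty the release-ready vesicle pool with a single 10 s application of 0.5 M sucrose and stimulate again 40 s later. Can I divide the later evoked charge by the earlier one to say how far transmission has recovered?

Your two responses straddle a sucrose application, so check access resistance, the resistance between pipette and cell. It roughly doubles between sucrose pulses 40 s apart in cultured mouse hippocampal neurons deficient in synaptotagmin-1, -7 or both. If your striatal cells behave similarly, transmission should look less recovered than it is.

Cancel pipette capacitance and give a 5 mV hyperpolarizing step 100 ms before each stimulus. Divide 5 mV by the peak capacitive current, and report both resistances and their ratio. If resistance climbs, apply isotonic solution to fresh cells. A climb there too calls for attention to delivery or patch stability.

For each response, multiply current I by uncompensated resistance R. Compare this voltage error with V, the gap between holding and reversal potentials. If it is negligible both times, use your ratio as planned.

Otherwise, first try series resistance compensation, reset before each stimulus. Also recalculate each point as I/(1 − IR/V), using magnitudes and assuming a linear conductance, before subtracting baseline and integrating. Claim incomplete recovery only if the shortfall remains.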